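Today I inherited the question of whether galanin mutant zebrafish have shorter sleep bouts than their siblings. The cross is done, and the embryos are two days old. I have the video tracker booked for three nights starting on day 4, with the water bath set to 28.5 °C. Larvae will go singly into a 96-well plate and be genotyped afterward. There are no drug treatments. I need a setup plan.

A sleep bout is at least a minute without movement, so I need undisturbed fish and no false motion. Open wells would force me to interrupt them daily with a pipette. Even then the medium would be unstable, since a 10% water loss raises salt concentration by about 11% until the next refill.

The better choice is to seal the plate with transparent qPCR film. It looks like a suffocation risk, yet no harm is evident between days 4 and 7. Behavior is said to hold up better too, possibly because salinity stays constant, although that remains untested.

I will use square wells filled to the top, about 650 µL each. The rims must be dry before I roll the film on and firm it around each well. Thresholds come afterward, verified against daytime and nighttime footage. Nothing gets added until recording stops.

Trapped bubbles could register as motion and split one bout into two. I will load extras, mark bubbly wells immediately, and look again for bubbles and leaks before genotyping. All those wells get excluded. Finally, I will check that sibling controls kept a clear rhythm to the end.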